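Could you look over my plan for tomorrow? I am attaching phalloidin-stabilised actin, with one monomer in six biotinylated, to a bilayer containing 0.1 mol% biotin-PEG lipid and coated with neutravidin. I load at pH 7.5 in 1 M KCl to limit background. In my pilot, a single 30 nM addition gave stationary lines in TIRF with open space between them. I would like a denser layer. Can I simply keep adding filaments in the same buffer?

Stationary lines appear in TIRF when filaments reach the membrane and are caught at several points, which holds them within the shallow illuminated region. Gaps are normal after one dilute addition, because only so many filaments have arrived.

High salt does cause sparse layers when the linker is avidin, whose positive charge is needed to draw actin close enough for biotin to bind. Your coating is neutravidin, which carries little net charge here and captures filaments at either 50 mM or 1 M KCl. Your buffer is suitable, so go ahead.

Continue with 30 nM additions through a cut tip, giving each about ten minutes. Expect a plateau after two to five in total, and avoid one large dose, which tends to deposit tangles. Once the layer is dense, filaments floating above it in widefield simply indicate saturation.

Finish by washing with five to ten chamber volumes of loading buffer. Include the usual biotin-blocked chamber to assess specificity, and make sure the layer stays put in the buffer you will image in.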